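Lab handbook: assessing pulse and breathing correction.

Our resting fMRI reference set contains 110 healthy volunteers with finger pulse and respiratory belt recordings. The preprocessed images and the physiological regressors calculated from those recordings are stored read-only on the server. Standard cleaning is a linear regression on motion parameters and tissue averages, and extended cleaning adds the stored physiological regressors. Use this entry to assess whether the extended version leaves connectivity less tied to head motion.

1. **Process identical participants once through each version, with the same atlas and filter.** Matching everything else lets you attribute differences to the added regressors.

2. **Record that both versions are deterministic.** Pipelines with ICA-AROMA need about ten reruns, summarized by mean and range, because ICA's random start changes cohort scores and DiCER can widen the swings. Ours fit fixed regressors to read-only images, so rerunning adds no information.

3. **Correlate every connection with mean framewise displacement across volunteers.** This gives QC-FC, our measure of residual motion association.

4. **Report the median absolute value beside the signed mean.** Opposing correlations can otherwise make poor cleaning look good.

5. **Bootstrap volunteers, scoring both versions on each resample.** The middle 95% of the differences describes sampling uncertainty while respecting the pairing.

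6. **Check QC-FC's rank correlation with distance, and confirm that known networks remain distinct.** A lower score can conceal spatial bias or lost signal.

7. **Prefer extended cleaning if the interval favors it and those checks pass.** Anyone reprocessing these files will obtain the same scores.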